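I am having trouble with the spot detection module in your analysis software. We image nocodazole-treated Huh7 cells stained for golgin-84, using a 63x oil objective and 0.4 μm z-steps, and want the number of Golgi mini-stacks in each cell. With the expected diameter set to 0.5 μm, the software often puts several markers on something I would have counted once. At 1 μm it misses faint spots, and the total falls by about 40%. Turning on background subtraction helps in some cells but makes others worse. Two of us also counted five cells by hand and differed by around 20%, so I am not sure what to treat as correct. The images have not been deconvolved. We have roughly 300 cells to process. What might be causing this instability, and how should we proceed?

The likeliest cause is that no single diameter fits your objects. Golgin-84 sits at cisternal rims, so one mini-stack can have several peaks, which 0.5 μm splits, while 1 μm smooths away faint spots and merges neighbours. Mini-stacks can also stay paired after nocodazole, so some double markers may be correct, which would help explain your differing manual counts.

Check a few multiply marked objects in side view. Markers above one another suggest axial splitting, so confirm the voxel size and use 3D detection with an axial diameter two to three times the lateral one. For markers side by side, try a 0.6 to 0.7 μm diameter, Gaussian smoothing with a sigma near 0.1 μm, and a minimum separation around 0.6 μm, where those options are available.

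Background subtraction probably varies because it changes the intensities your threshold sees. Use a radius of about 2 μm throughout, then reset the threshold relative to local noise.

For a reference, agree counting rules, annotate ten varied cells independently, and reconcile them. Tune on five and test on the rest, accepting agreement comparable to your own 20%. Then lock the settings, run all 300, and check that your conclusion survives slightly different diameters.

If that fails, deconvolve and use watershed segmentation. Your 0.4 μm steps are usable, though 0.2 μm would be better next time.

Report counts as resolvable puncta, since pairs can survive watershed. To estimate mini-stacks, segment deconvolved objects unsplit and sum max(1, round(length/single-stack length)), starting from the endothelial value of about 0.6 μm. Pairing is uncertain in Huh7, so check it and that length in a subset by super-resolution or EM.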